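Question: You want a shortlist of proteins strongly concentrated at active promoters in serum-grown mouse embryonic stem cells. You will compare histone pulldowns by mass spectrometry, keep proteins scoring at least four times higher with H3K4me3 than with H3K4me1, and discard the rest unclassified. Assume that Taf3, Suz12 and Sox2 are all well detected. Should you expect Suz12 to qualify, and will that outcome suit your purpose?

Model answer: Sparse peptide counts are no concern, since detection is good. Sorting by markers can, however, lump unlike things together, as when supposedly genus-specific primers amplify a second diatom genus from Arctic seawater.

Here, enhancer binders may be joined by Suz12, a PRC2 subunit. Its scores reflect all the chromatin it covers around repressed promoters, where both marks are scarce, so expect a near tie leaning toward H3K4me1. An enhancer call based on that would need flagging.

But this experiment makes no enhancer calls, and a near tie in either direction falls far short of fourfold. Suz12 should be excluded, correctly, since it is not concentrated at active promoters. Apply the threshold as planned.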